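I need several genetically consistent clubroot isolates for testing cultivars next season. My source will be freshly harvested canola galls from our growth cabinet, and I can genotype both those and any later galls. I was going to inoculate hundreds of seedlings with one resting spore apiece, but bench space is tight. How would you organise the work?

Lone spores could leave most of that bench uninfected. One intact, washed host cell's spores usually establish and, in Alberta strains, give a nearly pure isolate despite a mixed parent. From one gall mixed at two or more markers, inoculate about ten pots each with single-cell contents, equally many bulk spores, and single spores. Count infections and genotype the galls. If bulk spores give equally uniform isolates, dilution may be enough. If only single spores do, use those. If cells establish well and come out cleanest, continue with cells, verifying each isolate before testing cultivars.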